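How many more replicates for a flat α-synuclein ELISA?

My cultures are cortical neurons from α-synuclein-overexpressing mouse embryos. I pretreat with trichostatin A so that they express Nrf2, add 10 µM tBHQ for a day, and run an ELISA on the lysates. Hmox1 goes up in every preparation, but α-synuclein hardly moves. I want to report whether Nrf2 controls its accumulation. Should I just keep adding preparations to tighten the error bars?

Flat readings like yours can occur because tBHQ both activates Nrf2 and oxidatively stresses neurons. The effects may cancel, though that remains a hypothesis, and extra replicates cannot separate them.

Instead, run 8-hour dose series of tBHQ and CDDO-TFEA. Find concentrations that induce the Nrf2 target Srxn1 equally in astrocytes, then compare the stress marker Jun at those concentrations in astrocyte-free neurons. Use an active dose causing no Jun increase and no death over 24–48 hours. This generally favours CDDO-TFEA near 250 nM, which does reduce α-synuclein following trichostatin A.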